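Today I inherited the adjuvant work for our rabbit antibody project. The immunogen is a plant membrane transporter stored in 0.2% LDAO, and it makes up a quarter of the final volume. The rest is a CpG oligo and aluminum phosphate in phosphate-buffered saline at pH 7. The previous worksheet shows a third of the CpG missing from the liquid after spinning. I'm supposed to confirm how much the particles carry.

I'll start by totaling the detergent. The transporter is its only source, so the final level is 0.05%. That can pull free CpG out of neutral saline, probably because the protonated fraction precipitates it, and I might see nothing in the tube. Since aluminum phosphate and CpG are both negative, detergent is my first suspect for the missing third.

Simply leaving out aluminum won't settle this, because that control could lose CpG too and push my estimate in either direction. Above all, I need a reference with neither aluminum nor LDAO. Support for this effect is thin and differs between labs, so my own tubes must decide.

I'll prepare replicate aluminum-free CpG at zero LDAO, the 0.05% carryover, the stock buffer's 0.2% and a candidate 0.004%, at each pH we might use. They get two hours of mixing, a night in the refrigerator and our usual spin. I'll read A260 against matched blanks and convert with our oligo's own extinction coefficient. Recovery is each concentration divided by the detergent-free reference. If it's low, I'll drop ingredients singly to identify the cause.

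Only conditions with full recovery within replicate error get aluminum. There, bound fraction is 1 − (supernatant concentration/control concentration). I'll compare that with the zeta potential of the adjuvant without CpG, expecting little binding if it's negative, though perhaps some.

If the transporter tolerates less detergent, I'll reduce it, remembering that losses can persist with protein at a few thousandths of a percent. Otherwise, I'll load 0.3 mg/mL CpG onto 0.75 mg/mL aluminum hydroxide in about 2 mM phosphate before adding protein, which seems to shield the oligo. Whichever I choose, I'll check recovery again in the finished mixture, both fresh and stored.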